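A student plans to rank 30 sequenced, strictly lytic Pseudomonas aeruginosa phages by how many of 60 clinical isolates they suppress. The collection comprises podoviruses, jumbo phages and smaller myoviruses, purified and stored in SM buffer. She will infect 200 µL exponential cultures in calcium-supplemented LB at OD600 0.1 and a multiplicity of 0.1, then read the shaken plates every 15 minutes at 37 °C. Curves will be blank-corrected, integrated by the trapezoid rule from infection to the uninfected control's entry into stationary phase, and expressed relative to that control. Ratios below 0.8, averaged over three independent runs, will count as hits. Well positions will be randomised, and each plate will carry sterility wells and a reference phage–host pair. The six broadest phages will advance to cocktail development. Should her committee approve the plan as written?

At the moment phage enters the well, about nine bacteria in ten escape infection and carry on dividing. Even infected cells keep scattering light until they burst. We are therefore watching a race in which the phage needs several rounds of multiplication before turbidity falls, while the bacteria are only a few doublings from slowing down.

A fast podovirus, with a cycle of roughly twenty minutes and a large burst, can win that race early. A jumbo phage may need roughly an hour or more per cycle and often releases fewer progeny. Its second or third generation then meets a dense culture running short of oxygen, where lysis can be slower still. The control might enter stationary phase after roughly five to eight hours, and we stop counting there. A culture that tracks the control for most of that window and then collapses could easily score above 0.8. We would record a susceptible isolate as a miss, and repeat that error across the same slow phages, so our breadth ranking would partly be a speed ranking.

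The early cutoff does have a virtue, because it stops resistant regrowth from erasing real initial killing. Simply integrating everything overnight could therefore exchange one bias for another. The reference pair cannot settle this, since it only shows that one combination behaves consistently.

Other worries carry less weight. Calcium supports adsorption, purification limits carryover of bacterial pyocins, and strictly lytic phages remove lysogeny as a complication. Comparing each isolate with its own control largely handles differences in growth and pigment, while randomised positions spread edge effects. None of these safeguards recovers lysis that happens after scoring ends.

The committee should approve with one change: keep reading to roughly 18 to 24 hours, and count suppression in either the original window or a separate, predefined later window. I am moderately confident that the current cutoff risks excluding broad but slow phages, particularly the jumbo phages, from the final six.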